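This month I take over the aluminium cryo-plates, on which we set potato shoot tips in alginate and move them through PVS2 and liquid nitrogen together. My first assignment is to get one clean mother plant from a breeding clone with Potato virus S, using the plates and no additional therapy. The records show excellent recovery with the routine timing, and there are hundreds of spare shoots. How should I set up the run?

Excellent recovery suits storage, but it probably means that infected cells beside the meristem come through alive. Mounting tips on a plate doesn't change that. I need to leave them in PVS2 so long that only around 3–5% grow into shoots after freezing.

Low regrowth reached by underexposure won't do, because those shoots tend to remain infected. So do shoots from a moderately longer soak, or from a very long one without liquid nitrogen. Solution stress and freezing may together kill the last infected cells, although that is unproven.

The target rests on little evidence, and alginate may shift the timing, so I'll calibrate on our own plates. I'll begin with 120, 135 and 150 minutes at 22°C and go longer if regrowth stays high. Green tissue without an organized shoot won't count.

If I assume 4% regrowth with a third of those clean, my yield y is about 0.013. A 95% chance of success then takes ln(0.05)/ln(1−y), roughly 230 tips, so I'll mount 300. Every regenerant gets RT-qPCR at three months, and negatives get another test after three months under glass.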